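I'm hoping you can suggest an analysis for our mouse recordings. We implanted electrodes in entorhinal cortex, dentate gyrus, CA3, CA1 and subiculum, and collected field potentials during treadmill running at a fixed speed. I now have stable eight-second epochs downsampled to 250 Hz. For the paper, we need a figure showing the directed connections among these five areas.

Build two networks before committing to a figure.

First, calculate partial directed coherence (PDC) from an autoregressive fit, using the Bayesian information criterion for order and at least 100 phase-randomised surrogates for significance. Passing that test is insufficient. Should even two pathways be nonlinear, PDC may connect areas that have nothing to do with either.

Second, apply partial mutual information on mixed embedding (PMIME). It assembles each area's predictors lag by lag, using nearest-neighbour conditional mutual information, and stops when additions no longer help significantly. Draw an arrow from every area that contributes.

Now overlay them. A crowded PDC graph that bears little resemblance to PMIME's suggests nonlinearity. In that event, don't salvage even its anatomically sensible arrows.

Your complication is theta, which is strong during running. PMIME can perform badly when coupling occupies one band, whereas PDC copes reasonably if that coupling is linear. Nonlinear, theta-specific coupling would have to be reported as unresolved.

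These patterns have not held in every lab. Simulate known linear, quadratic and theta-limited circuits matching your epochs, and confirm that your chosen measure finds real edges while keeping false ones near your significance level.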